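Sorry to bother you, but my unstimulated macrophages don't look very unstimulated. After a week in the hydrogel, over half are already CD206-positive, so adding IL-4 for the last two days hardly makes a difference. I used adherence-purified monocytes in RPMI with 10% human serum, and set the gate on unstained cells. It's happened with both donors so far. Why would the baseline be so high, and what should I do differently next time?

Your cells are probably behaving normally. Monocytes gain CD206 as they mature into macrophages, and a week in human serum can make most of them positive without IL-4. Your gate may also inflate the figure, because unstained cells account for autofluorescence but not for nonspecific antibody binding, which is substantial in macrophages. The hydrogel could add to the baseline, but I'd put that third.

First, go back to your existing files and compare CD206 median fluorescence with and without IL-4 for each donor. Cells that are already positive can become several times brighter with little change in the percentage. If you see that shift, the stimulation worked and you just need a different readout.

Next time, use a human Fc block for 10 to 15 minutes, titrate the antibody and exclude dead cells and doublets. Set the gate with a fluorescence-minus-one control for each condition, and use a matched isotype to check the blocking. Stain some day-zero monocytes too, which should be essentially negative. If they aren't, sort out the staining first.

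Then run one donor in the gel and on plastic, each with and without fresh IL-4 at 20 ng/mL for the last 48 hours. Give both the same harvest treatment, including any digestion enzyme. A high baseline in both points to ordinary maturation in your medium, while a high baseline only in the gel suggests a material effect. Add CD200R or CD209 staining, or measure CCL17 or ALOX15 by qPCR, as these usually show an IL-4 response more clearly. If they rise only on plastic, suspect poor delivery through the gel and allow for its volume when dosing. If they rise in neither, replace the IL-4.

Should you need a lower baseline, try another serum lot or 10% FBS with 25 to 50 ng/mL M-CSF, though some CD206 will remain. Avoid GM-CSF, which induces it strongly. Switching to CD14 bead selection is worthwhile mainly if you see many lymphocytes or platelets.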